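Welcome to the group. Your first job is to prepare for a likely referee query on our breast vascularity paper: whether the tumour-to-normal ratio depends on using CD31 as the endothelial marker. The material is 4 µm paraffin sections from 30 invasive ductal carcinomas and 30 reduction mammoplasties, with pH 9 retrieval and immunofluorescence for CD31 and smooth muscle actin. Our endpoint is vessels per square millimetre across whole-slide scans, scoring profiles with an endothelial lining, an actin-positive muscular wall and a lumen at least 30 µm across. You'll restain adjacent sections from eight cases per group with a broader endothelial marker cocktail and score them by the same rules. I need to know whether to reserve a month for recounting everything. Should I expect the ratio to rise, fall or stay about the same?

The ratio will move only if the cocktail changes the qualifying count by different proportions in the two tissues. A 20% rise, for example, would require CD31 to have missed one in six qualifying tumour vessels while missing none in normal breast, or still more if it missed some in both.

Tumour endothelium can express CD31 unevenly, but marker disagreement mainly concerns capillaries, sprouts and isolated cells, which the scoring rules already exclude. A round lumen 30 µm across has about 94 µm of lining, usually from several cells, and nearly all of it would have to be unstained for the vessel to be overlooked. Arterioles and muscular venules stain reliably for CD31 after pH 9 retrieval, so losses approaching one in six are implausible.

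The cocktail could also add other structures. Lymphatics stain weakly for CD31, but most lack a muscular wall, and muscular collecting lymphatics should be sparse relative to arterioles and venules. Actin-positive myofibroblasts around tumour channels could mimic a wall, but blood vessels of that kind would already be CD31 positive, and loose stromal actin does not meet the rule. Normal ducts are numerous enough to matter and have actin-positive myoepithelium. However, CD34 or podoplanin, if included, would label the surrounding stroma or myoepithelium, leaving an unstained epithelial lining that disqualifies the profile.

Sampling differences should also be small. Adjacent sections are 4 µm apart, so they cut largely the same vessels of this size, and whole-slide scoring removes field selection. Eight cases per group may give a different ratio from thirty by chance, so the proper comparator is the original CD31 counts from those same sixteen cases.

With high confidence, the ratio should stay about the same, and there is no need to reserve a month for recounting.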